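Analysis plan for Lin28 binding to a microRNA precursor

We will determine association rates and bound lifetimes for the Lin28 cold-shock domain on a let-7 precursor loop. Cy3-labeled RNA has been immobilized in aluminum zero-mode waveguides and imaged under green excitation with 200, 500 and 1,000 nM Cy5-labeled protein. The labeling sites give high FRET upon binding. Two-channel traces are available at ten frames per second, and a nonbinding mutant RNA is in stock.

Concentrated labeled protein inside a waveguide is likely to stick to its surface, producing variable acceptor emission even under donor-only excitation. This raises apparent FRET efficiency without lowering the donor. Efficiency thresholds, including those with hysteresis, would therefore add false events and merge neighboring ones. We will instead classify frames with a score that requires donor loss.

First, we will correct both channels for background and bleed-through, noting traces in which the acceptor wanders while the donor holds steady.

Second, we will mask frames where the donor drops past its bound level to background. Such blinks and bleaching resemble binding when stray acceptor light is present, and that light makes total intensity unreliable for finding them.

Third, because illumination differs among wells, we will estimate each RNA's unbound donor intensity, D0, as the median of its upper plateau.

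Fourth, we will convert each frame's acceptor intensity A and donor intensity D into M = A × (D − D0)². Surface protein leaves the squared factor close to zero, while specific binding makes both factors large.

Fifth, each trace will receive one threshold, above which frames count as bound. It will lie between the baseline and plainly anticorrelated events, initially at one eighth to one quarter of their level, as long as that exceeds baseline noise. Raw scores will not be combined across wells because they vary with the cube of brightness.

This approach has been illustrated in only one protein–RNA system and its error rates are unknown, so we will validate it before reporting kinetics. Overlays must show opposing channel steps at event edges, with acceptor-only excursions left unbound. The mutant RNA should yield essentially no events at each protein concentration; a protein-free control would not reveal sticking. If binding is simple, association rates should scale with concentration while lifetimes remain constant.

We will apply M only to traces with a stable D0, derive no distances from it, and state that low-FRET binding may go undetected.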